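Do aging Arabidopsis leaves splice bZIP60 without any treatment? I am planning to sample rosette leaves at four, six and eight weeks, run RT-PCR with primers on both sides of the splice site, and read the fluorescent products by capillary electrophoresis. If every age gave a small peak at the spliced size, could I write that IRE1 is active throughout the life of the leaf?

Not from that alone. You would get a little peak there from an IRE1 double mutant, or even from genomic DNA, so seeing one at every age is compatible with no detectable splicing at all.

Find out how big that peak is in your hands. Make fresh genomic DNA, dilute it to match the unspliced template in your leaf cDNA, and amplify it in replicate with the leaves and a water blank. Everything should share PCR conditions and a capillary run. A peak in the blank means you need to clean up and redo the PCR.

With a clean blank, draw a cutoff three standard deviations above the genomic DNA average, and test each leaf's raw signal against it. If the genomic replicates agree well, subtract their average to estimate how much is real. Double mutant cDNA is a useful extra, as it should land near zero after subtraction.

Claim IRE1 activity only for the ages that beat the cutoff, and describe the others as "not detected above background."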